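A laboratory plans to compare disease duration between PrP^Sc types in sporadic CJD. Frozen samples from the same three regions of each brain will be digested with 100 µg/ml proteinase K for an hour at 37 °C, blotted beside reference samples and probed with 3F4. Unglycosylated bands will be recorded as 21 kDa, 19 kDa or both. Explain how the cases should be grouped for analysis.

Model answer: Type can vary across a brain, but sampling three matching regions puts the cases on an equal footing.

The grouping rests on band position, and wherever different things share a position, they risk being pooled under one name. Thus an opened circular plasmid can land on a linear plasmid's band, and two are counted as one. In prion typing, this can occur with antibody 1E4 after 5–10 µg/ml protease. Type 1 and protease-sensitive abnormal PrP can then appear at 19 kDa, probably through preferential detection of a fragile fragment, and would contaminate the type 2 group.

This laboratory, however, uses 3F4 after stringent digestion, the conventional conditions under which the sizes denote the types. Its bands have withstood far more than 25 µg/ml and can be taken at face value. Group 21 kDa cases as type 1, 19 kDa cases as type 2 and those with both as mixed, then compare durations, counting each patient once.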